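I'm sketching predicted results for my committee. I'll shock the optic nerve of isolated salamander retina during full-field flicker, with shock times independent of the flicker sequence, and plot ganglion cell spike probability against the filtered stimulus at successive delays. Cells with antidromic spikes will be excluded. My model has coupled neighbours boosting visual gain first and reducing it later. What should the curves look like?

Light responses won't systematically masquerade as shock responses, because their timing is independent. The weaker point is that one mechanism is being asked to explain everything that follows an artificial jolt. Such a jolt may make cells more likely to fire whatever their input, which is easily misread as a circuit amplifying that input.

Dropping antidromic cells doesn't protect you, nor would a silent bath control, since neither excludes excitability changes from stimulating the nerve. You could end up reporting a gain boost through coupling where there is only added firing.

In salamander, expect the early excitation mainly to lift the curve's floor, and the later suppression to lower its ceiling. In darkness, only the suppression disappears with gap junctions blocked. The excitation may partly arise from intrinsic excitability, though support for that is indirect.

Fit a sigmoid at each delay with both bounds free, so that a raised floor can show itself. Then test each phase in darkness, using cells above 1 Hz and 100–200 shocks before and during 100 µM meclofenamic acid. For the committee, draw that panel with the dip gone and the early peak still there.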